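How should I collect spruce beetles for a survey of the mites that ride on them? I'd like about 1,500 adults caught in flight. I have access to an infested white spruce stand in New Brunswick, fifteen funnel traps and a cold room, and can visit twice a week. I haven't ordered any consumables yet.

Best answer: You'll be relying on an imitation of an insect's own signal, and such signals vary from place to place. A product can be well established and still be a poor imitation where you work, in which case most of the insects never come in.

Your default purchase would be the Atlantic lure, containing frontalin, seudenol and spruce terpenes. It catches poorly in New Brunswick, probably because it doesn't match what those beetles produce. Fifteen traps might give you a few hundred hosts, and you could miss the rarer mites.

Order a blend based on eastern beetles' emissions: MCOL, seudenol and spruce terpenes, with no frontalin, famous though it is. Expect something like four to eleven times the catch, on limited evidence. Space traps at least 15 m apart, and identify each host before removing its mites, since eastern larch beetles can come to this blend too.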